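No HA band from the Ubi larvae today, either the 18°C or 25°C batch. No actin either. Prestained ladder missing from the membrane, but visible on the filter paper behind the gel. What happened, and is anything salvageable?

The transfer almost certainly ran backwards. Ladder on the paper behind the gel means the proteins moved away from the membrane, which explains losing both HA and actin. This blot tells you nothing about expression at either temperature.

Most likely the gel and membrane were swapped in the stack, or the cassette went into the tank the wrong way round. If both were right, check for reversed leads or a reversed electrode insert. If a second cassette in the same tank transferred normally, the leads were fine.

The blot itself is probably lost. Protein on filter paper isn't usefully recoverable, and reprobing won't help, though a few minutes in Ponceau S will confirm that the membrane is blank. If the gel is still wet, unfixed and showing some ladder, you can transfer it again onto a fresh membrane. What remains will mostly be larger proteins, so I'd only bother for precious samples, and wouldn't use it to compare the batches.

Otherwise, rerun leftover lysate. If there is none, homogenize about five larvae in 100 to 150 µl of sample buffer, heat at 95°C for five minutes, spin hard and load 10 µl, avoiding the fat layer. Check the original vials for larvae of the right stage and freeze spares today, especially from the 18°C batch, which will take about ten days to replace.

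For the repeat, build from the negative side: sponge, paper, gel, membrane, paper, sponge. In a Bio-Rad style tank, the gel goes nearest the black half of the cassette, which faces the black side of the insert. On most semi-dry units, the membrane goes underneath the gel. Wet PVDF in methanol first, and keep your usual transfer settings and antibody dilutions.

Before blocking, check that the ladder is on the membrane and photograph a Ponceau stain. That also gives you a total protein loading control, which is safer than actin alone when comparing rearing temperatures.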